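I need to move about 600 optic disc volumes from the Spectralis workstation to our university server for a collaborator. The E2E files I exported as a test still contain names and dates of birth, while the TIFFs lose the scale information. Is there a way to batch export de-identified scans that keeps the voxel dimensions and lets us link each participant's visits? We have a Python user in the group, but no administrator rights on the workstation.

Yes. I would batch export the E2E files to an approved, encrypted location within the clinical network, then convert them in Python on another computer, sending only the pixels and selected metadata. That needs no installation on the workstation.

- Look for an anonymisation option in the export dialog first. Availability and batch functions depend on your HEYEX version and permissions, and you should check what it leaves behind.
- Read the files with eyepy or OCT-Converter. Both rely on reverse engineering of E2E, so try about ten scans covering your different patterns and software versions.
- Keep a separate key linking hospital numbers to random study IDs, and reuse it for every export. Name files by study ID, eye and visit, replacing dates with days since baseline.
- Write each volume as a fresh NIfTI or TIFF stack, with a JSON file holding the three spacings, units, laterality and scan pattern. Copy only the fields you need. Radial and circular scans also need their B-scan coordinates, since they aren't regular voxel grids.
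- Check the spacings against the scan information in HEYEX, because readers can return defaults. Axial spacing is about 3.87 µm, but lateral and between-scan spacings vary with the eye and protocol.

If the E2E scaling proves unreliable, use XML export with images, or raw VOL export if enabled. Both carry scale information, but still need identifiers removed. If your collaborator needs to open the scans in HEYEX, ask Heidelberg support and your IT team to set up anonymised E2E export, as editing the binary files can corrupt them or miss identifiers.

Before transfer, check filenames, metadata and images for identifying text, and reconcile visit counts with your key. The linked data are pseudonymised rather than anonymous, so confirm that your ethics approval and sharing agreement cover them, and keep the key off the university server. Send one converted volume for your collaborator to measure before running all 600.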